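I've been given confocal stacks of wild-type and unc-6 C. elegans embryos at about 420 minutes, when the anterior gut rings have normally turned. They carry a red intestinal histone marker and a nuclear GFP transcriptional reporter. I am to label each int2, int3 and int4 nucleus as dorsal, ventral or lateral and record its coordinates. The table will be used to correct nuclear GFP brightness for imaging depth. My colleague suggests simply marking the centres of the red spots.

Seeing unc-6 beside these ring names makes me check what the labels will be taken to mean. Nuclear positions mislead when they stand in for cell rotation, because a left/right cell pair can hold its nuclei dorsally and ventrally. For that question I would need membrane boundaries measured against the midlines.

This table, though, is for correcting the brightness of nuclei at different depths. The light comes from the nucleus, so the nucleus is the very thing I need to locate. Its measured depth is valid whether or not its cell has turned. Marking the red spots is right, and the existing stacks will do.

I'll start by checking the voxel dimensions and confirming that acquisition settings match across embryos. Stacks blurred by movement, or with saturated nuclei, will be flagged and left out.

Next I'll segment the nuclei in the red channel, so that weak GFP expression doesn't make me miss any. I'll inspect the masks for merged neighbours, identify the six nuclei by their order behind the four of int1, and export their centres. Uncertain identities will get a note.

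Then I'll orient each embryo by its anatomy and assign dorsal, ventral or lateral positions using the same angular cutoffs for both genotypes. Embryos lie differently on the pad, so I'll also measure each centre's depth from the embryo surface nearest the objective. That distance matters most for the correction.

Finally, I'll record background-subtracted green and red intensities within each mask and plot the red signal against depth to see how much dimming there is. Each row will hold the embryo, genotype, ring, nuclear position, coordinates, depth and intensities. I can begin this afternoon.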